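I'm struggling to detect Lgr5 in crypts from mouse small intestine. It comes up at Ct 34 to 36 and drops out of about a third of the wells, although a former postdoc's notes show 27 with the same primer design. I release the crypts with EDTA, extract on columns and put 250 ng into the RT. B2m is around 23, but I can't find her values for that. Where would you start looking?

I'd start with the RNA and cDNA, because B2m looks late too. From 250 ng, with modest cDNA dilution, I'd expect roughly 17 to 20, so a general loss of template could explain much of your gap. Dropouts are normal at Ct 35, where you have only a few copies per well.

The quickest test is to check your RNA on a gel or TapeStation, then reverse transcribe it alongside RNA from snap-frozen whole intestine. Run B2m, Lgr5, Olfm4 and the villus marker Alpi on both, at 1:5 and 1:25. Include the postdoc's cDNA if any survives.

These are the suspects, likeliest first:

1. The RNA is degrading during isolation. You'd see smeared rRNA or a RIN below about 7, even with good NanoDrop ratios. Keep the EDTA step to about 30 minutes on ice, then lyse the pellet immediately in buffer with 1% beta-mercaptoethanol, or in TRIzol.
2. Your fraction is mostly villi. The RNA would be intact, with high Alpi and low Olfm4. Scrape off the villi first, inspect successive shakes under the microscope, and pass the crypt-rich ones through a 70 µm strainer. Look for granular Paneth cells, since the stem cells sit between them and crypt bases can stay behind in the tissue.
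3. The RT is inhibited or underloaded. A fivefold dilution should add 2.3 cycles, and much less suggests inhibition. Measure the RNA by Qubit, and add an extra column wash and dry spin. If B2m is also late in the intact control, replace the RT reagents.
4. The Lgr5 assay is failing. It would be poor in both samples despite strong Olfm4. Reorder the primers, check the melt curve, and match her annealing temperature and RT priming.

If everything passes, use 1 µg in the RT with random hexamers plus oligo(dT), and switch to a predesigned probe assay. Extra input buys only two cycles, so it won't close the gap alone.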